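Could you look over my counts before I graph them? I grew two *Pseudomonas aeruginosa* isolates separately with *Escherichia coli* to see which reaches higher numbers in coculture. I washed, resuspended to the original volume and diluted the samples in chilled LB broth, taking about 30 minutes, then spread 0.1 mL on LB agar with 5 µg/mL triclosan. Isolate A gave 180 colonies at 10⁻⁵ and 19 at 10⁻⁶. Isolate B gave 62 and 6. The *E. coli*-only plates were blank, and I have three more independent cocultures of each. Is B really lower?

Your counts can be read in the ordinary way. Triclosan plates can undercount viable *P. aeruginosa* when the cells have first spent about half an hour in PBS, and the loss differs among strains. Your cells were washed, resuspended and diluted in LB, so that exposure never occurred. Your counts also fall about tenfold per dilution, and the blank controls show that the partner is suppressed.

1. Calculate CFU/mL as colonies × dilution factor ÷ plated mL, using the 10⁻⁵ plates because they have enough colonies for reasonable precision.
2. For A, this gives 180 × 100,000 ÷ 0.1, or 1.8 × 10⁸ CFU/mL. For B, it gives 6.2 × 10⁷ CFU/mL.
3. Repeat the calculation for the remaining cocultures and take log₁₀ of each value.
4. Plot every coculture and report the mean log difference with a confidence interval, treating cultures as the replicates.

B is about threefold lower in this pair, and the other cocultures will show how consistent that is. Keep your present plates and diluent.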